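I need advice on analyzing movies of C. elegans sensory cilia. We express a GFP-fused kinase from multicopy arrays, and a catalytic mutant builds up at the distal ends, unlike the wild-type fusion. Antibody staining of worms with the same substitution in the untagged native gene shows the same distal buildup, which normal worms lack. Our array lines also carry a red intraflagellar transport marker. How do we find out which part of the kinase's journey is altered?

Distal spots form when protein arrives faster than it leaves, until a larger pool settles there. A mutation can shift that balance, but so can a weakly self-associating GFP that retains only the locally concentrated mutant. With array data alone, I would first ask for both proteins under an unrelated monomeric tag. Your untagged mutant shows the buildup at native expression, so the pattern does not depend on GFP. Go straight to the movies.

First, draw profiles along each cilium in both colors. For each channel, divide background-subtracted mean tip intensity by background-subtracted mean shaft intensity, and compare lines of similar brightness. A raised red ratio in mutants would suggest that the transport machinery itself piles up.

Next, make two-color kymographs. Score the frequency and speed of kinase particles in each direction, whether they travel with the marker, and how many remain stationary.

More outward traffic would point toward increased delivery. Less returning kinase despite normal marker traffic would point toward retention or poor loading for retrieval.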